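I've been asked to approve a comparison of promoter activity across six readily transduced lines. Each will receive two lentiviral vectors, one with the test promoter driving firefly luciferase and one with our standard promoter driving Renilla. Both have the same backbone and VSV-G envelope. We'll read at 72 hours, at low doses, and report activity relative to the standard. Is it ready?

I'm correcting one signal with another, which fails if some loss hits them unequally. In lead-based chlorine measurements, phosphorus depletes the reference ions more than the chlorine signal, so the correction overshoots.

VSV-G can cause similar trouble in envelope screens. A line may resist it, probably at entry, yet admit another glycoprotein well, so filtering loses positives and dividing inflates scores. That requires the test and reference particles to enter by different means.

Mine carry the same envelope. If a line admits VSV-G half as well, both vectors lose half their delivery and the factor cancels, which is the purpose of the ratio. I'll approve the plan, subtract background and divide firefly by Renilla, reporting activity relative to the standard promoter.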